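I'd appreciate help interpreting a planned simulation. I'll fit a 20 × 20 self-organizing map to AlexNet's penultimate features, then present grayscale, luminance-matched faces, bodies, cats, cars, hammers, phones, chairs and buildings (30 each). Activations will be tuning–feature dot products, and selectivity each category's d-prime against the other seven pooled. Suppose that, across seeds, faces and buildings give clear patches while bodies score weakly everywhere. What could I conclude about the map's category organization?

Let's imagine we declare that the map has no body region, every seed agrees, and we are wrong. What could reseeding have missed? Every run shares the same probe images and the same contrast.

We can start with the images. AlexNet learned from color photographs and relies heavily on texture and surface appearance. Grayscale conversion and luminance matching remove skin and clothing color and alter contrast. Faces keep their stereotyped layout and buildings their straight edges, but bodies vary in pose and may lose more of what drives their units. Strong face and building patches therefore don't validate the body probes.

Then we have the baseline, which includes cats and faces. Suppose a unit responds at 1 to all three animate categories and 0 otherwise, with a within-category standard deviation of 0.5. Its body d-prime is about 1.2, against 2 with an inanimate baseline. That could weaken a shared animate zone substantially, though it wouldn't erase a sharply body-specific patch.

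We can conclude that faces and buildings cluster reproducibly, while bodies are weakly distinguished with these images and this contrast. We can't yet conclude that body organization is absent. We should probe the same maps with natural color images and their grayscale versions, comparing bodies separately with objects, cats and faces.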